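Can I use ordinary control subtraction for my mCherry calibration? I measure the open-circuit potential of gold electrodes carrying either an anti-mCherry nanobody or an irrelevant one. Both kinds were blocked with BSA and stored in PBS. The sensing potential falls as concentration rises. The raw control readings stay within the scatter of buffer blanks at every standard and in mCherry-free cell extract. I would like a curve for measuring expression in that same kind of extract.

Yes, subtract the control's shift from the sensor's shift, each measured from its own baseline, and fit your curve. Subtraction misleads when contact with protein moves the control's potential, which can happen despite BSA blocking and steady buffer blanks. That would call for conditioning all electrodes overnight in dilute lysozyme. Your control, however, has already met the full set of standards and the target-free extract without moving. The concentration dependence comes from the sensing electrode, so you can keep your preparation as it is.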